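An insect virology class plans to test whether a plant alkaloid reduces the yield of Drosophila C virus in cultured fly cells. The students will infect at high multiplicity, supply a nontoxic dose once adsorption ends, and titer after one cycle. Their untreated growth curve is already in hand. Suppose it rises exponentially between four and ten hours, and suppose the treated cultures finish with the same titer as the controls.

Matching final titers can arise because a compound does nothing, or because the chosen schedule fails to reveal its effect.

1. Where is the second outcome known to occur?

It occurs with enterovirus D68 in H1HeLa cells. There, 20 mM ammonium chloride kept on from the end of adsorption permits a normal final yield, yet introducing it at three hours, amid exponential growth, sharply cuts titer and reduces viral RNA. This does not establish that the alkaloid will act similarly in fly cells, but it gives the class a reason to check.

2. What should the students do next?

They should give parallel infected cultures the same dose either straight after adsorption or at seven hours, the middle of their own rise. The alkaloid stays on until all are harvested together, and each schedule is compared with an alkaloid-free control given the same medium changes. Repeating only the original schedule would reveal nothing about timing.

3. How should they read the outcome?

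A greater loss of titer after the seven-hour addition means that schedule matters, and should be reported as a drug-sensitive window. If both titers are normal, they should record no reduction at that dose with either starting time.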